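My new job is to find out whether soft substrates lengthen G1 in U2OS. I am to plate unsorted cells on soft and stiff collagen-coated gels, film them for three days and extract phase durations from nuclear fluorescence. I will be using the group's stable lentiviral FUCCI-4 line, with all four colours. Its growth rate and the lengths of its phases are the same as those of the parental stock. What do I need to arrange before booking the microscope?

My first decision is whether this line will do. If I were making one from scratch for a timing experiment, I would remove H1-Maroon1 before packaging, since it may slow transduced U2OS and the other three reporters are enough for staging. The purpose would be to get cells that keep parental time. These cells already do, both overall and phase by phase, so I have no reason to do any cloning.

I would also avoid the cells brightest for both Cdt1 and SLBP if I were sorting a cycling G1 population, because they carry quiescence or senescence markers. Here I have no sort, and I will time G1 from divisions that I actually see.

That leaves an ordinary imaging experiment.

1. I will thaw a vial and let the culture return to steady growth without becoming confluent.

2. I will coat both kinds of gel with the same collagen preparation and seed them sparsely from one suspension, so that crowding does not get confused with stiffness.

3. Once the cells attach, I will choose several fields per gel and capture four channels every twelve minutes for 72 hours, using low light and a warmed, humidified chamber with carbon dioxide.

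4. I will find nuclei in the histone channel. It stays visible through division, which makes it useful for linking mothers to daughters.

5. I will start each G1 clock at division and call the later transitions from Cdt1, SLBP and Geminin, applying identical rules to both substrates.

6. I will record cells that leave the field or remain in G1 at the end as censored, because discarding them would favour short durations.

7. I will run three independent platings and compare soft with stiff within each one.

I can book the microscope now and use the four-reporter line as it stands.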